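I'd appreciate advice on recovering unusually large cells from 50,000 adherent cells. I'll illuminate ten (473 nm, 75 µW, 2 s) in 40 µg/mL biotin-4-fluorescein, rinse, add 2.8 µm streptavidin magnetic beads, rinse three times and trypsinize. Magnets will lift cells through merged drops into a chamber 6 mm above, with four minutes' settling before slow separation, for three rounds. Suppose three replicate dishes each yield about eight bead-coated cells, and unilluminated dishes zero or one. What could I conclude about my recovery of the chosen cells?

Ten targets among 50,000 cells leave little room for background, since carrying over just 0.02% of the rest would equal the whole target population. Turbulence or nonspecific bead binding could do that in principle. However, a typical cell sinks at roughly 5 to 10 µm/s, or 1 to 2.5 mm in four minutes, away from a chamber 6 mm above. Three rounds also compound the depletion, so even 1% carryover per round would leave only about 0.05 cells. Nonspecifically coated cells would survive every round, but the unilluminated dishes measure these directly. Zero or one is far short of the several needed to explain eight.

Large cells might also be too heavy to lift. A 30 µm cell has a buoyant weight of roughly 7 pN, against 1 pN for a 15 µm cell. Each bead supplies on the order of a piconewton or a few in a strong magnet's gradient, so a coat of tens of beads should suffice. A net force of 10 pN moves the larger cell at roughly 35 µm/s, covering 6 mm in about three minutes. Sparsely coated cells could be lost, but the yield leaves little room for that to be common.

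Illumination could also tag neighbours, which unilluminated dishes would not reveal. The reactive photoproducts are short-lived, however, and a focused spot is small beside a large cell. Several neighbours per dish would have to replace lost targets to alter the reading, which is unlikely with careful aiming and can be seen by inspecting the beads before trypsinization.

The reasonable conclusion is that about seven or eight of the ten chosen cells are recovered, roughly 70 to 80%, with around 90% or more of the bead-coated cells being intended targets. With thirty targets in total, those figures are approximate. Any bead-free cells should be counted separately for overall purity, and viability remains a separate measurement.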